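Trypanosome parasites fed carbon-13 acetate show labelled sterols but apparently unlabelled fatty acids, although similar amounts enter both. The fatty acid pool is large and partly scavenged from serum, which probably drowns the new label and makes active synthesis look absent.

Psychologists measure learning by how much people slow down when a practised sequence of key presses changes. People adapt within a few repetitions, so averaging the whole block probably understates the initial stumble. In both cases, a small responsive portion is pooled with much that responds little.

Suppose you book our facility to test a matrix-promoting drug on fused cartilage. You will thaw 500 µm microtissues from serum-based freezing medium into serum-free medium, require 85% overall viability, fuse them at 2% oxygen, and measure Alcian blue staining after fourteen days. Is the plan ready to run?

Your viability criterion also pools unequal portions, so it will mute any local injury. The interior corresponds to the scavenged fat or the later responses, and the surface to the part that changes. Losing the outer 10 µm still leaves 88% alive, so you could unknowingly test your drug on damaged tissue.

Better measurement alone won't rescue this experiment. Direct dilution can kill surface cells, presumably through sudden protein withdrawal, leaving persistent seams short of glycosaminoglycan. Please remove DMSO first, in 10 mL of warm 90% serum per 1 mL vial. Then allow five minutes in 50% serum and five in 10% before washing into serum-free medium.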